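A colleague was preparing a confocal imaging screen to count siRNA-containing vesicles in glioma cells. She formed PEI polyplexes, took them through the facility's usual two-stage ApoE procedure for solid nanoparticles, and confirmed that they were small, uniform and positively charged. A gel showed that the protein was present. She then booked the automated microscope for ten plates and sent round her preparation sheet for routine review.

The plates should wait, because the first stage of that procedure is a polysorbate 80 treatment. It can stop polyplexes from entering cells, whichever instrument does the counting, despite normal size and charge and increased ApoE binding. She should remake them without surfactant, adding ApoE at 12.5 µg/mL for an hour at room temperature. As the evidence is limited, one pilot plate should compare intracellular signal from both preparations, uncoated polyplexes and free siRNA. ApoE will probably help PEI only slightly, and a hydrophobic polymer offers more room for improvement.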